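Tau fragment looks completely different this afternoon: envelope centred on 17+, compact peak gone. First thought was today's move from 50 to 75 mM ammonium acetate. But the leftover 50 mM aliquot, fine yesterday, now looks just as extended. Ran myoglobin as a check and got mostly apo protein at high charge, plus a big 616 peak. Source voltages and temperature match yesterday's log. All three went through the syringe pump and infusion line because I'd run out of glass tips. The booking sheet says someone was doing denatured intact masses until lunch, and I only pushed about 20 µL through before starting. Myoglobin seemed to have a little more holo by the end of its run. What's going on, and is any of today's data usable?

It's almost certainly acid and organic solvent left in the infusion line from the denatured runs. Apo myoglobin with free haem at 616 shows denaturation, the 50 mM aliquot clears your buffer change, and the returning holo fits a line slowly washing out.

1. Replace the tubing and use a clean syringe if you can. Otherwise, flush the whole path, including the probe, with about 1 mL each of 50:50 water and methanol, water, and ammonium acetate.
2. Run fresh myoglobin. You want nearly all holo, mainly 8+ and 9+, with very little 616.
3. Rerun tau at 50 mM, then 75 mM, using material that hasn't been in the syringe.

If myoglobin stays apo, borrow a glass tip and spray the same solution. Holo from the tip implicates the line or the harsher spray from that probe, while apo from both means you should remake the buffer and check its pH. Do the final comparison on one emitter type, since switching from tips can itself shift the envelope.

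Today's data are fine for confirming mass and purity, but not for charge distributions, conformations or the buffer comparison. That includes the later scans, because the solvent was still changing. Your stocks should be unharmed, and a dedicated native line will stop this recurring.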